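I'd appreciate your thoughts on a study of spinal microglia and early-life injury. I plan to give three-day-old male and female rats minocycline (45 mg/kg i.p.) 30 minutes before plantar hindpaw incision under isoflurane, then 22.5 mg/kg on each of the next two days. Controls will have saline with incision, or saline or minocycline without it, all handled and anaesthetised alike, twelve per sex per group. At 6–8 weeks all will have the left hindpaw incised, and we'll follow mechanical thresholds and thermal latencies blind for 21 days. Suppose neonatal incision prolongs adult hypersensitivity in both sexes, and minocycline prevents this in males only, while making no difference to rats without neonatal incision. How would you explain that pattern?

Let's draw two stages: the neonatal injury leaves a lasting change, and the adult incision reveals it. Minocycline is gone weeks before testing, so it must affect how that change is established. Since it does nothing in rats without neonatal incision, a general, lasting blunting of pain is a poor explanation.

Could it simply have quietened the neonatal wound? We gave it systemically, and it does act on peripheral inflammation. But to explain our pattern, it would have to weaken the insult enough to abolish priming in males while leaving it intact in females with the same wound and dose. A general reduction in wound inflammation should help both sexes. A sex-specific peripheral action remains possible, but it needs an extra assumption, whereas male-biased dependence on spinal microglia is well recognised in rodent pain.

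Could females just have received less effective exposure? At three days old, with dosing by weight and immature clearance in both sexes, a difference large enough to separate full protection from none seems unlikely. We should still establish the contrast through the interaction between sex, neonatal incision and drug.

Our likeliest explanation is that both sexes become primed, but they differ in what that priming requires. In males, input from the wound probably engages spinal microglia, whose signals, perhaps involving p38 and BDNF, durably alter developing dorsal horn circuits. Minocycline interrupts that early step. Females reach a similar outcome through a minocycline-insensitive route, which these data don't identify, and their microglia could still react without being necessary.

We can therefore report male-specific prevention of priming, consistent with a spinal microglial mechanism. To establish the site and cell type, we would next use intrathecal dosing or a more selective microglial intervention, and compare neonatal dorsal horn microglial responses and paw inflammation in both sexes.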